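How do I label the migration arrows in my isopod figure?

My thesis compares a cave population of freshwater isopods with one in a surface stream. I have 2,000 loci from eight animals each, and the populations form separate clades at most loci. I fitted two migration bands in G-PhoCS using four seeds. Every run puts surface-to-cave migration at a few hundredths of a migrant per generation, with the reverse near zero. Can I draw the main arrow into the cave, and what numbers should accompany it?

Data like yours arise when two populations stay apart long enough for drift to sort their lineages, while an occasional migrant carries a recognisably foreign sequence across. At those few loci, a cave animal's copy sits inside the surface clade, which gives the model information about direction.

That information probably fades when populations mix almost freely. At more than roughly one effective migrant per generation, G-PhoCS runs can contradict each other about both the rate and the donor. Your populations form separate clades, and all four seeds put both rates far below that level, so go ahead and draw the arrow into the cave.

Label it with the posterior median and 95% credible interval of Nm, calculated for each sample as M(surface to cave) × θ(cave) / 4. Here M and θ are the mutation-scaled migration rate and population size, with any print scaling removed. Give the reverse estimate and its interval in the caption, using the surface θ. Mention that the runs agreed and that these are long-term effective rates.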